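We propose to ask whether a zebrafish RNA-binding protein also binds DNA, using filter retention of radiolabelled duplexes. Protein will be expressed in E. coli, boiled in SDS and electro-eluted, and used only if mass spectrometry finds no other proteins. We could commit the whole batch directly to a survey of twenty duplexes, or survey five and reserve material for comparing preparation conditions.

Most reviewers would fear a contaminating bacterial DNA-binding protein, but your mass spectrometry requirement deals with that. My concern is that purity is being judged by a method that looks for only one class of molecule. Other constituents can pass unseen into an assay and dampen it, turning weak positives into negatives. Purified DNA from sheep nasal swabs, for example, can inhibit PCR so badly that diluting it reveals more infected animals.

Here the likely passenger is bacterial RNA. It can remain with RNA-binding proteins through boiling, SDS-PAGE and electro-elution, and it can mask DNA binding in gel shifts, probably by taking up the binding surface. Whether this happens with your protein on filters needs testing, but you risk twenty negatives with a single artificial cause. Dilution is unlikely to help, since it leaves the ratio of RNA to protein unchanged.

I recommend the smaller survey. Digest one portion for 30 minutes at 37°C, beginning with 0.5 units of RNase A and 20 units of T1 per 500 ng, and titrate it alongside a mock-incubated portion. Filter DNA with RNase alone at every carried-over concentration, because RNase A can itself bind DNA. Verify that treated protein stays soluble, shows no RNA on a stained gel, and has an A260/280 near 0.5–0.7 once digestion products are removed. Should digestion leave RNA or cause precipitation, try anion exchange or on-column 4–8 M urea washes followed by refolding.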